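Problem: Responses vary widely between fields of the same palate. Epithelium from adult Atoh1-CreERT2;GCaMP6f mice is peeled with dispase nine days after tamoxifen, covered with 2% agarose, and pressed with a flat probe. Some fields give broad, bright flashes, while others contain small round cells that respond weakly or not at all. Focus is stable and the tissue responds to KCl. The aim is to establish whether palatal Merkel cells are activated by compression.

Likely cause: The fields may contain different cell types. This driver can label predominantly non-Merkel cells in adult oral epithelium. Such cells respond to pressure too, sometimes with larger signals that travel as waves, so choosing the brightest fields can select against Merkel cells.

Check: Immunostain whole mounts for GFP and keratin 8 (K8), and calculate the fraction of GFP-positive area that is also K8-positive. It may be as little as a tenth. Evidence across reporters and dosing schedules is thin, so let your own staining decide whether the line is usable.

Remedy: If most label lacks K8, change to VGLUT3-Cre and verify it with the same stain. Extra tamoxifen is unlikely to improve specificity. Measure single cell bodies 9–12 µm across, subtract background, and divide the change in fluorescence by its baseline. Omit irregular patches and cells that fail to recover. Expect nearly all Merkel cells to respond to 75 mM KCl but perhaps only a fifth to compression. Describe earlier recordings as coming from labeled epithelial cells unless the responders prove K8-positive.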